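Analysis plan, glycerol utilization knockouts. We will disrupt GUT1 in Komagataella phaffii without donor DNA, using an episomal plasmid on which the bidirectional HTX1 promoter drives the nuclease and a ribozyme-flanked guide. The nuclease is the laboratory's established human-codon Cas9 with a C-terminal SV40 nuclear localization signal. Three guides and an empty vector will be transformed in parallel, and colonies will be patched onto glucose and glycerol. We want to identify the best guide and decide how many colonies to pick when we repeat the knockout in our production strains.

The construct will be used as it stands. An SV40 signal becomes a concern in this yeast when it is fused to MAD7, where it usually leaves a human-codon gene nearly inactive, and where the host's Set7 signal and a matching coding sequence are needed. Our nuclease is Cas9, for which human codons with SV40 work well, so no comparison of signals or coding sequences is planned.

1. We will record transformant counts for each guide relative to empty vector.
2. We will patch 40–70 randomly chosen colonies per guide, scoring those that grow on glucose but poorly on glycerol as disrupted.
3. We will sequence the target in several scored colonies to confirm the phenotype.
4. We will report the edited fraction p for each guide with a binomial confidence interval, and take the highest forward. Low editing by one guide will be attributed first to that guide.
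5. For the production strains, we will pick enough colonies, n, that 1 − (1 − p)^n reaches 0.95, using the lower confidence limit for p.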